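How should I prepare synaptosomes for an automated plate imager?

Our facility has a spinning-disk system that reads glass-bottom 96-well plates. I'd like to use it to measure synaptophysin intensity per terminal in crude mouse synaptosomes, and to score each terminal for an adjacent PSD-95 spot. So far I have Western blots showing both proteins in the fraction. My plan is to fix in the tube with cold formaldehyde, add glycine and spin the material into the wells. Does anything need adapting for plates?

Best answer: Change the fixative and drop the spin. Formaldehyde clumps suspended synaptosomes even after a short, cold, quenched fixation. Your software may then score two terminals as one bright one, or unrelated fragments as a synapse. A size filter misses small pairs.

Use ethylene glycol bis(succinimidyl succinate), or EGS, whose leftover reactive groups can be permanently inactivated. Resuspend in ice-cold PBS without Tris, pass once through a 27-gauge needle, and add EGS to 2–2.5 mM from a fresh stock in dry DMSO. After 10 minutes, quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Leave in polylysine-coated wells for an hour. The negative particles grip the positive glass without crosslinking, so you can rinse, permeabilize and stain.

The evidence for better dispersion is qualitative, so include equally loaded unfixed wells and compare sizes in brightfield. Unfixed material aggregates too, particularly with pelleting and waiting, so limit both. Before trusting your PSD-95 scores, stain spare wells for VGLUT1 and VGAT. These rarely share a terminal, so double positives suggest aggregates.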